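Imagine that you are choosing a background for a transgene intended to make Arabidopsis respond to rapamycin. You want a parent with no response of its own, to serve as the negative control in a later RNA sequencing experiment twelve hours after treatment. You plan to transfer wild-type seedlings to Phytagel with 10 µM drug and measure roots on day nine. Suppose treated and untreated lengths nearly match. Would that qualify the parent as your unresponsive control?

It would not, and the reason is timing. Wild-type roots on this medium are inhibited at first, then regain their normal pace after one or two days. By day nine, that episode accounts for very little of the root. Yet your twelve-hour harvest would come before the recovery. You would be calling a plant unresponsive during the very period when it responds, and interpreting your transgene against that false baseline.

So before paying for libraries, follow the roots. Tick off each tip's position on the plate at transfer and once a day afterwards. Take the distance covered each day on rapamycin and divide it by the distance the same line covers on solvent that day. A trough followed by a return towards 1 is the response your endpoint concealed.

Do this for the transgenic line too, since its timing could differ. If the early troughs are large and repeatable enough to distinguish the lines, try comparing them in a single early window. And design the sequencing with treated and solvent samples of both, so that the parent's response gets measured.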